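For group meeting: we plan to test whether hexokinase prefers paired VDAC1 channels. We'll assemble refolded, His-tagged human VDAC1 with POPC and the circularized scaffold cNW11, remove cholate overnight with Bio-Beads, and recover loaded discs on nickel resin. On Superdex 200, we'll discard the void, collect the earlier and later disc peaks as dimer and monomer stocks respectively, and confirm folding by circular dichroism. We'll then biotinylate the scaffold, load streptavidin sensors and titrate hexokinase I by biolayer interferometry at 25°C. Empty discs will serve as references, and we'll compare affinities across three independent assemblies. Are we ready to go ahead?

The comparison rests on the earlier peak containing two channels per disc and the later peak one, and nothing in the workflow establishes that. Superdex separates by hydrodynamic size, which a circularized scaffold largely fixes. A second VDAC1 barrel should fit within a roughly 11 nm disc, but it would displace lipid and barely protrude, so discs with one and two channels are likely to elute almost together. A distinct earlier peak could instead contain discs stuck to each other, or larger particles made from oligomeric scaffold. Both can run after the void.

Our other worries are better covered. Nickel capture removes most empty discs, the empty references account for binding to POPC and scaffold, and circular dichroism should flag gross misfolding, although the helical scaffold will blunt its sensitivity. Residual cholate seems unlikely to matter after Bio-Beads and two columns. None of these steps counts channels, though, and three assemblies would simply reproduce a mistaken assignment.

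We can't be sure the peaks are misassigned, but the risk affects either outcome. Clustered discs could retain hexokinase through rebinding and mimic a preference for pairs. Alternatively, both stocks could contain similar mixtures of occupancies and hide a real preference.

So we're not ready for the titrations. We'll make one assembly and measure the VDAC1-to-scaffold ratio in each peak by quantitative SDS-PAGE against purified standards of both proteins. With two scaffolds per disc, single channels should give about 1:2 and pairs about 1:1, while clustering alone leaves the ratio unchanged. If the later and earlier peaks give those respective values, we'll proceed, describing the result as two channels per disc because contact and orientation remain unknown. If they don't, we'll hold the binding work until we can set occupancy during assembly, for example by reconstituting purified crosslinked dimers.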